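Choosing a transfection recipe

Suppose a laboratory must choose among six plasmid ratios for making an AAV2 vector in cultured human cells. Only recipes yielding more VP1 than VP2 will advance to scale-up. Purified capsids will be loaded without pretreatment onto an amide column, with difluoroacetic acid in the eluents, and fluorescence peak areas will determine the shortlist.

Most analysts would begin with a column at 60 °C, but this can eliminate a good recipe. At that temperature, overlap transfers VP1 signal to VP2, roughly halving their apparent ratio and sometimes reversing their ranking. Replicates still agree, so repetition gives no warning. Cooling to 25 °C resolves the pair nearly to baseline, possibly by altering protein conformation. Equilibrate the column at 25 °C, integrate the last two capsid peaks, VP1 followed by VP2, and divide the first area by the second. Advance the recipes whose ratio exceeds one.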